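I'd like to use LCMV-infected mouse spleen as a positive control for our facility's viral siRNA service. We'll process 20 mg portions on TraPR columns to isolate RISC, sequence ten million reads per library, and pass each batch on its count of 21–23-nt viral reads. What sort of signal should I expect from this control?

Your pass criterion uses a single property to establish identity. Anything sharing that property contributes, so a strong signal can contain little of the intended substance. Drug chemists meet this when a crystal shares a Raman band with the melted drug and gets reported as amorphous.

Here the shared property is length, and a batch could pass without recovering siRNAs at all. Expect a dominant 20-nt viral RNA, comprising a non-templated 5′ G and 19 bases from a segment terminus. It appears largely Dicer-independent, TraPR enriches it about twofold, and its 21-nt relatives fall within your window. Don't expect a 22-nt peak in spleen.

Align locally, permit three soft-clipped bases, and count those bases when assigning length. Give terminal reads with the extra G their own line in the report. Leave the remaining terminal reads in, because likely siRNAs gather there too. Without a peak near 22 nt on both strands, label that remainder "candidate siRNA-sized reads", and don't treat it as a positive control for siRNAs.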